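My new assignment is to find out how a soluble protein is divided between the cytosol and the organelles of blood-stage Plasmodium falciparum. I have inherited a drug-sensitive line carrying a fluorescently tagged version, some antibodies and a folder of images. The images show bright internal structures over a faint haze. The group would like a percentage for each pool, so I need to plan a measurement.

Above all, I must release the cytosol using 1 µM KAE609 before saponin, and draw my conclusion from that dose. Blocking PfATP4 loads the parasite plasma membrane with cholesterol, making it vulnerable to the detergent. Ten times the growth EC50, about 10 nM, sounds generous, but growth inhibition does not measure leakage. Even 100 nM can clear aldolase while leaving part of another cytosolic protein, which I would miscount as organellar.

1. I will use synchronized trophozoites, 30–34 h after invasion, in normal-sodium medium. Rings and low-sodium-adapted parasites cannot be relied on to respond.
2. I will confirm that our saponin lot releases aldolase after drug treatment but not after vehicle.
3. I will give aliquots of about ten million infected cells vehicle, 100 nM or 1 µM KAE609 for 2 h.
4. I will add saponin to 0.05% with the drug still present, wash twice in PBS, and dissolve the pellets in 2% SDS.
5. I will load equal parasite equivalents and probe for my protein, aldolase and the membrane protein EXP2. I also need soluble luminal markers, because EXP2 cannot show that organelles stayed sealed.
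6. I will calculate retention as (target/EXP2 in the treated pellet) ÷ (target/EXP2 in the vehicle pellet).
7. I will image unfixed, extracted parasites on poly-lysine within about 15 minutes, with organelle markers, since a blot cannot name the compartment. The haze should clear, while mitochondrial and apicoplast signals can persist.

If aldolase stays, I will check stage and saponin before touching the dose. Correcting for leftover aldolase would not account for a protein that leaks less readily.

The dose guidance rests on tagged isoforms of a single enzyme, so ideally I will also require complete loss of a leaderless version of mine. If retention drops between doses, I will add more doses and find a plateau before reporting percentages.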